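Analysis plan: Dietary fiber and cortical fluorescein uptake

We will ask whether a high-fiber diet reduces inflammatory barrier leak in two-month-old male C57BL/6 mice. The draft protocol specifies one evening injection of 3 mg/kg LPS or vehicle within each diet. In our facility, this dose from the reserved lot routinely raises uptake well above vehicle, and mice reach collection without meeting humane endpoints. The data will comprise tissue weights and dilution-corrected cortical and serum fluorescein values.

We will keep the single injection and compare diets as planned. Switching to 2 mg/kg on two successive evenings is useful when one dose gives either too little leak or deaths. Our dose already produces measurable, survivable leak, so that reason does not apply.

Uptake will equal fluorescein per gram of cortex divided by fluorescein per microliter of serum. We will estimate the diet-by-LPS interaction with its confidence interval, accounting for cage. Because LPS results vary across laboratories, we will also verify survival and separation from vehicle in this cohort's control-diet mice.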